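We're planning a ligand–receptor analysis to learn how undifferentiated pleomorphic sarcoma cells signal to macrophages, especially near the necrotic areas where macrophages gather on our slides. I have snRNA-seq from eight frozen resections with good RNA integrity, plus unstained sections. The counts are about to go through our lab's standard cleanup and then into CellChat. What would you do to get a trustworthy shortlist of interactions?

Your cleanup could remove the very cells sending those signals. Dying regions can produce mitochondria-heavy profiles from tumor cells and macrophages alike, which a standard 5% filter discards.

Accept nuclei with up to roughly 50% mitochondrial UMIs instead. Subcluster the mitochondria-heavy group, identify its members through markers and inferred copy number, and stain your sections for cleaved caspase-3 to confirm death within the tissue. Pass supported populations to CellChat, omitting unidentifiable, gene-poor clusters. This threshold is borrowed from limited thyroid work, so rerun without the group and flag interactions that change.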